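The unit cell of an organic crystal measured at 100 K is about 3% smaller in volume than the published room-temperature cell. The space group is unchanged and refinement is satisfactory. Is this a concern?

No, that is normal thermal contraction. Organic crystals typically lose about 2 to 5% of their volume between room temperature and 100 K, often unevenly along the axes. With the same space group and a satisfactory refinement, you can carry on and simply state both temperatures when comparing the cells.

If you later compare your simulated powder pattern with a room-temperature measurement, expect most simulated peaks to lie at slightly higher angles.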